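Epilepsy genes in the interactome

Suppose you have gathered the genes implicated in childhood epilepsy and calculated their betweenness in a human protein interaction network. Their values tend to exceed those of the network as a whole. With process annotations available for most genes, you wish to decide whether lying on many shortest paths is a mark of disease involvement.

Compare them with non-disease sets of the same functional composition. Epilepsy genes favor processes such as synaptic signaling, whose members have characteristic network positions regardless of disease. Systematic screening and degree matching do not correct this. Since genes hold several annotations, start with an equally large random set and swap members individually, keeping only changes that lower the summed squared differences in gene counts across several dozen broad terms. Build 1,000 such sets and see how often their median betweenness is as extreme as yours. Only a remaining excess goes beyond annotated function.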